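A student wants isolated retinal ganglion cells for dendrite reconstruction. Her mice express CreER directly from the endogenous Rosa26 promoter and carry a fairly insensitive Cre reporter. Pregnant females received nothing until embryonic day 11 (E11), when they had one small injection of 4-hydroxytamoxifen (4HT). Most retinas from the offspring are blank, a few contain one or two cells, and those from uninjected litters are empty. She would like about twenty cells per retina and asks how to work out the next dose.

Start from what must happen for a cell to be counted. It must contain CreER, and it or an ancestor must have recombined the reporter while 4HT was present. The mean count is then roughly M × f × r, where M is the number of candidate cells, f is the fraction able to make CreER, and r is the recombination probability.

Blank retinas could reflect a small f or a small r. The first is a concern when CreER depends on a Tet-responsive promoter, which can lose inducibility if left idle early in development, probably through silencing. Such mice may need doxycycline from E2–E4, and extra 4HT cannot make up for a late start.

Her CreER, however, is transcribed straight from Rosa26. There is no Tet promoter to keep inducible, and f should be near one. That leaves r, which depends on dose and reporter sensitivity, so ordinary titration is right.

When recombination is rare, the mean rises with dose. Assuming proportionality gives a first guess: new dose = old dose × target mean ÷ observed mean. This is crude when counts are so low, and the response need not be linear, so approach it in stages.

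1. Keep the injection at E11, and keep the reporter and collection age unchanged.
2. Raise 4HT in roughly twofold steps within the approved range, using several litters per dose and watching for pregnancy loss.
3. Retain vehicle-only litters, since constitutive CreER can recombine without drug.
4. Score each retina as blank, sparse (1–50 cells), or denser, and check whether the arbors overlap.
5. Select the dose giving the largest fraction, p, of traceable retinas.
6. To obtain N usable retinas, collect at least N/p across several litters.

If tolerated doses still label too little, move to a more sensitive reporter and recalibrate. Doxycycline has no role in this cross.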